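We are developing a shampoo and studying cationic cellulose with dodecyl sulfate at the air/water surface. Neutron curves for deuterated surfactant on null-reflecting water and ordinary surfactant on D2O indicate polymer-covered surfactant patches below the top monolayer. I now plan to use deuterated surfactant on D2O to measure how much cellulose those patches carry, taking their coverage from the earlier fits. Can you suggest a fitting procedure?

You would be borrowing coverage from other isotopic mixtures. Even when two agree, substantial patches may be undetectable in a third, so fixing coverage could misplace your cellulose. This is not established for your polymer, so test it. Simulate all three curves from no patches upward. Keep the monolayer, its bound cellulose and the layer thicknesses common, while each curve's underlying surfactant and attached cellulose fractions float down to zero. Accept separate values only if they clearly outperform common ones. Zero means unresolved, because deuterated surfactant barely shows against D2O. Check each mixture with repeats and ellipsometry.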